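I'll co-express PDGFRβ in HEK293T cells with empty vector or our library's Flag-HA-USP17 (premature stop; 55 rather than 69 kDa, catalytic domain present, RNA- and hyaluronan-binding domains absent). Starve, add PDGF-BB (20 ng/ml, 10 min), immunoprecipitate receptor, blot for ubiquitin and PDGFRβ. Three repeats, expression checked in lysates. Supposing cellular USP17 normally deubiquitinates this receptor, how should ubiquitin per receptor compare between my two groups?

The detail that stands out is the premature stop. The clone is about 14 kDa short, or roughly 125 residues, so I am testing a C-terminally truncated USP17, possibly created during cloning. Could it behave differently enough from the cellular enzyme to change this comparison?

For that to happen, the missing tail would have to be essential either for catalysis or for reaching PDGFRβ. The first seems unlikely. The USP domain contains the catalytic residues and the ubiquitin-binding surface, it is retained here, and such domains commonly work without their flanking regions. The second is possible in principle, since tails can direct localization and substrate choice. However, the features known to be missing bind RNA and hyaluronan, and neither has an obvious role in removing ubiquitin from the cytoplasmic face of a receptor kinase. Both enzyme and receptor will also be overexpressed in HEK293T cells, which tends to compensate for some loss of targeting.

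A truncated enzyme might instead be less selective, but that would push toward more deubiquitination. It would matter if I were using this clone alone to establish the natural substrate, whereas here I am already supposing that USP17 acts on the receptor. The truncation could alter the size of the effect, but I have no good reason to expect it to abolish or reverse it.

I therefore expect less ubiquitin per receptor with Flag-HA-USP17 than with empty vector. Ten minutes of PDGF-BB should give a clear smear from the mature receptor, around 180 to 190 kDa, upward in the vector lanes, and that smear should be weaker with USP17 after normalization to precipitated PDGFRβ. The lysates should show the tagged enzyme at about 55 kDa. I'll run the three repeats as planned and describe the construct as truncated when reporting them.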